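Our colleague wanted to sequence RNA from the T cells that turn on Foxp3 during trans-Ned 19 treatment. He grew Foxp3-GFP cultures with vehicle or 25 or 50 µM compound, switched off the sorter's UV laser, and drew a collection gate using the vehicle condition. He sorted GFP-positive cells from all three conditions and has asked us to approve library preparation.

Hold the libraries, because the treated fractions may contain Foxp3-negative cells. Even without the UV laser, trans-Ned 19 can brighten cells in the GFP channel enough to enter a vehicle-based gate. That contamination would grow with dose and recur across replicates, resembling a transcriptional response.

He should sort again, with non-reporter cells cultured and washed identically at 0, 25 and 50 µM. Each control's 99.5th percentile should define the lower collection boundary for that concentration alone. The existing gate is acceptable only if those controls show no shift with treatment.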